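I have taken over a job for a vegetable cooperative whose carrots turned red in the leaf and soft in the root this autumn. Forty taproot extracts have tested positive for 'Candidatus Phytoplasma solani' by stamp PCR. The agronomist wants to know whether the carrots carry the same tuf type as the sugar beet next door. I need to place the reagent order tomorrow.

Tuf types come from cutting a nested PCR product, so roots that fail to amplify go uncounted. In beet, Tuf1f/Tuf1r followed by fTufAy/rTufAy can lose nearly half. I will therefore also order primers for fusAF1/tufBR1 followed by fusAF2/tufBR1, and use them on the original extract whenever a band is poor or missing. That rescues most beet failures, but carrots may differ, so I will check a handful first. I also need both HpaII and TaiI, in separate digests alongside references amplified the same way, or I could mistake tuf-d for tuf-b.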